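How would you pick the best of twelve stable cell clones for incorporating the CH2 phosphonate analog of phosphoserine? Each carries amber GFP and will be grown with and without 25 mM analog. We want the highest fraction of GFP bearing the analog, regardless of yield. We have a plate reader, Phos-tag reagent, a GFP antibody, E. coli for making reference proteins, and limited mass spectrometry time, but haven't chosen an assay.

Clones will differ in expression, but that needn't worry you, because you want a fraction within each sample.

The delicate part is that you must separate a stand-in from its natural counterparts, and the nearest ready-made methods were built for those counterparts. Adapting one by chemical intuition can send you the wrong way, since resemblance doesn't guarantee similar migration.

Fluorescence won't do, as full-length GFP can be made without the analog. With Phos-tag, the analog's higher second pKa invites you to expect a small shift and run for longer. Yet it can shift much further than phosphoserine does, and long runs smear it. That is an unexplained observation with a narrow basis, but ignoring it could make your best clone look mediocre.

Use Phos-tag with a short run. Make serine, phosphoserine and analog GFP standards, and try an 8% gel at 25 mA for 100–120 minutes. Settle on the least time that gives a tight, isolated analog band, leaving the other two unresolved. Blot the complete resolving gel and rank clones by upper / (upper + lower), counting only the high band that matches the standard and needs the analog. Spend your mass spectrometry time confirming the residue in the winner.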